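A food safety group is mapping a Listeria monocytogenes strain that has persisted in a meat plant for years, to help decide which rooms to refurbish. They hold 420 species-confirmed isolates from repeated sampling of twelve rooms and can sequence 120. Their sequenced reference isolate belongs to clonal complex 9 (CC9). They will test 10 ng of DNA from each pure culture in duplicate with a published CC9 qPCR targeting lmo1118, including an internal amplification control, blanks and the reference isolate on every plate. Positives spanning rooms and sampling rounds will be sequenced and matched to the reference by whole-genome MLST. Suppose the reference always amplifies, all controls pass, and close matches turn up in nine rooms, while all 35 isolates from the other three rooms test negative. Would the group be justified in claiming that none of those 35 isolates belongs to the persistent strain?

Ten nanograms of DNA from a pure Listeria culture contains about three million genomes, so these negatives cannot reasonably be blamed on scarce template. The internal control argues against inhibition, duplicates make pipetting failures unlikely, and the reference shows that each plate worked. I accept that the 35 isolates lack an amplifiable lmo1118 target. Does every descendant of the persistent strain still have one?

The strain has spent years multiplying and spreading between rooms, with separate populations free to change independently. The lmo1118 gene is an accessory marker, associated with serogroup IIc and absent from many successful Listeria lineages. Membership of CC9 is defined by housekeeping genes and does not require it. A single deletion could remove the target while leaving the rest of the genome almost identical to the reference. Whole-genome MLST, which commonly ignores missing loci when counting differences, could then call that isolate a close match even though the PCR calls it negative.

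Nothing in the design would reveal such a branch. The reference proves only that one isolate carries the target, and the matches in nine rooms were all selected for carrying it. Sequencing positives tests whether the screen admits the wrong isolates, but says nothing about those it wrongly excludes. Nor are 35 negatives necessarily 35 independent reassurances. If a variant lacking the marker colonized those three rooms, repeated sampling would keep recovering it, and every test would fail for the same reason. The group could then refurbish nine rooms and leave a reservoir to contaminate them again.

Unrelated strains in those rooms are entirely plausible, and I think them the likelier explanation. But I cannot put a useful bound on marker loss from these data, and the claim is about every one of the 35. Sequencing them all would still leave 85 places, about nine for each positive room, which is a reasonable allowance for establishing presence across rounds.

The claim is not yet justified. I would assign 35 of the 120 sequencing places to these isolates and exclude each from the persistent strain only on its genome comparison.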